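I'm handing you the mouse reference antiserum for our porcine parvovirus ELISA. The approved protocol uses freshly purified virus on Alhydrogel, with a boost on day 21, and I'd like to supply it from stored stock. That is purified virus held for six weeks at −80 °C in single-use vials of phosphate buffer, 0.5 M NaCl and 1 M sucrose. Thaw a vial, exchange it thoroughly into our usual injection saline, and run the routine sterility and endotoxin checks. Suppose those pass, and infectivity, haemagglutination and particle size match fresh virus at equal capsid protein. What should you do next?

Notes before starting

The serum has to recognise the capsid as our ELISA presents it, so I need to know whether a mouse could tell this stock from fresh virus. Freezing damage comes to mind first. Porcine parvovirus is small, rugged and has no envelope, and it will have had just one thaw after six weeks in a good cryoprotectant. Matching infectivity and haemagglutination at equal capsid protein says the surface is intact, while matching size argues against aggregates that might change the response. I can't see room for much lost antigenicity there.

The storage buffer deserves a closer look because of the Alhydrogel. Phosphate exchanges onto aluminium hydroxide and lowers its positive charge, which can weaken antigen adsorption, and none of the virus assays would reveal that. The salt and sucrose would also make a badly hypertonic injection. But these are all small solutes, and the thorough exchange removes them before virus meets adjuvant. The gel will see our usual saline, so an adsorption study would have no real difference to detect.

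Could the particles deteriorate once the sucrose and high salt are gone? They might clump or stick to the exchange device, but the comparisons come after that step. Clumping would have shown in the sizing, and dosing by recovered capsid protein takes care of losses. From then on, they face the same conditions as fresh virus.

That leaves the boost, when the stock will be nine weeks old. Another three weeks at −80 °C is very unlikely to alter something unchanged after six, and single-use vials mean nothing gets refrozen or waits in the fridge. Both injections can even come from one lot, which suits a reference reagent.

I'm confident the stored stock will do the job, and a fresh-virus comparison group would spend mice for no useful gain. I'll adsorb the exchanged virus to Alhydrogel at the approved dose, prime the mice, and boost on day 21 from another vial prepared the same way.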